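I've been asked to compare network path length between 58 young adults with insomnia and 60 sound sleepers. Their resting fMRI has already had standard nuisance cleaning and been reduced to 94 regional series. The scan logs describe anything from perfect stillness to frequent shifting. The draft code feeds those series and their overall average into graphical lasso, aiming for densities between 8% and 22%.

My whole range sits inside the roughly 5–25% band where graphical lasso remains sensitive to movement. Only denser graphs largely escape. Feeding in the average as another series won't lessen that sensitivity, but regressing it out first should. I'll fit x = a + b·g + e per region, with g the average, and estimate density-matched networks from e. Since this can distort group contrasts, I'll keep unregressed networks too. The evidence is slim, so I'll compare how strongly path length follows mean framewise displacement in each version before interpreting insomnia effects.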